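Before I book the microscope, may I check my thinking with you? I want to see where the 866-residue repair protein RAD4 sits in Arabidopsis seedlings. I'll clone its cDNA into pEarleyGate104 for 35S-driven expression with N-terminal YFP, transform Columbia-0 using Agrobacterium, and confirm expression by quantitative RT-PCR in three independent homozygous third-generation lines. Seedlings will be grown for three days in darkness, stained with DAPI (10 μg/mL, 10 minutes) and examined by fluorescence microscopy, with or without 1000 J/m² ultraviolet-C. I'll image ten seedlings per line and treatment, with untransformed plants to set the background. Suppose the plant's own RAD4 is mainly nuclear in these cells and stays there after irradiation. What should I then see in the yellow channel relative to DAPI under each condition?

Your fusion will be roughly 125 kDa, too large to diffuse readily through nuclear pores, so its location should reflect RAD4's own targeting signals. The tag could impair folding or binding to DNA or partners, but to change this picture it would have to block import or destabilize the protein badly. Import signals generally work beside a terminal YFP, and even a fusion with reduced repair activity can reach the nucleus. You would need mutant complementation to claim function, but it is not essential for this observation.

Expression from 35S could also exceed the supply of binding partners and leave some protein in the cytoplasm. That is more likely to add a faint haze than to erase nuclear enrichment, and comparing your three lines will help reveal it. Autofluorescence, including any induced by irradiation, should be distinguishable using untransformed seedlings given the same treatment.

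I would expect yellow fluorescence concentrated in the nuclei and overlapping DAPI, both with and without ultraviolet-C, with little cytoplasmic signal and no shift out of the nucleus after treatment. Untransformed seedlings should show DAPI-stained nuclei without comparable yellow signal. The patterns need not match within each nucleus, since DAPI highlights chromocentres while RAD4 may be more diffuse, and uniform irradiation need not produce foci. DAPI can enter living tissue unevenly, so score cells where it has stained well. Your plan is suitable for the question, and I would book the microscope.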